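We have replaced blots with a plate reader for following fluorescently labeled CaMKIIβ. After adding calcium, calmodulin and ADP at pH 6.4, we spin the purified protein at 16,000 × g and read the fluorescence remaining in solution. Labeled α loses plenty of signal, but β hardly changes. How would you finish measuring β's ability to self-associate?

Increase the force first. Most β clusters, probably being smaller or looser, stay in a 16,000 × g supernatant, where your reader counts them as free protein. Pre-clear the labeled stock for 45 min at 100,000 × g, then spin equal volumes of induced and non-induced reactions at that force for 30 min, both runs at 4 °C. Read supernatants and resuspended pellets in matched buffer and volume, and compare pellet/(pellet + supernatant). The non-induced sample measures how much free kinase sediments, and an increase above it indicates clustering.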